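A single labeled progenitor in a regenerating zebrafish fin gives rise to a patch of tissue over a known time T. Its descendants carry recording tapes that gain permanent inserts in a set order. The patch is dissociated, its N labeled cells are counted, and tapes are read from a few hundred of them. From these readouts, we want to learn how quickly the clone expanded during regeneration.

Edits only append, so ancestors carry at most their descendants' shared prefix. One misplaced cell can empty that prefix. At editing rate k, a tape stays blank until time t with probability exp(−kt), so blank ancestors are dated early. This plausibly explains, though it remains untested, why re-dating a fixed UPGMA topology can more than double inferred growth.

Therefore let cells move, by inferring topology and times jointly with origin T. Otherwise, simply multiply order-aware UPGMA branches by T/root height. Fit a birth-death-sampling model, estimating the sampling fraction because fixing it can bias growth. With r = birth − death, check that exp(rT) approximates N.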